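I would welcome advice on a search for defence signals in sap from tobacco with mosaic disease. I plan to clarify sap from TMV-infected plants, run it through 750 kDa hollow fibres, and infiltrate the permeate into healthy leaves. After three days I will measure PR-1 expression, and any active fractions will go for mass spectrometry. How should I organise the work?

First find out whether your permeate transmits TMV, or you could spend months chasing a signal that is really an infection. With oyster herpesvirus, a module of this rating can remove about 95% of the genomes and still deliver a permeate that kills injected oysters. Variation in pore size might be responsible, or a module might leak slightly. That percentage need not hold for TMV, but infected sap is so rich in virus that even slight passage could matter.

Try a 500 kDa module after the 750 kDa one, borrowing the arrangement that works for the oyster virus. Process about 10 ml of your strongest sap and top the fractions up to the input volume. Measure TMV in feed, retentate and permeate by RT-qPCR, and multiply by the infiltrated volume to get copies per leaf.

Next, rub permeate, feed and buffer onto a local-lesion host such as Nicotiana glutinosa. Also infiltrate susceptible tobacco as you intend to, and test it later for viral multiplication.

Send active fractions for mass spectrometry only when the feed infects and the permeate does not.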